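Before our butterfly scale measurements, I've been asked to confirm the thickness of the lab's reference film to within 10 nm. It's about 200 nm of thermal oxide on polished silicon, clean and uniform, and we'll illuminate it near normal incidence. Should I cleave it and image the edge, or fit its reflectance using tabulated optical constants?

Fitting means trusting an ideal film to represent a real one, and any mismatch becomes a systematic thickness error. Scale laminae can show this: their features can lie 40–80 nm redward of predictions from sections, mimicking an extra 20–25 nm that tilt and coating don't explain. The cause is unknown and labs differ, so lamina estimates need their own check.

The trouble requires a specimen that the model describes poorly, however. Thermal oxide on silicon is flat, homogeneous and thoroughly characterised, and reflectometry is a standard way to measure it well within my tolerance. I'll fit the spectrum with the usual air, oxide and silicon model, report that thickness unadjusted, and keep the wafer whole.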